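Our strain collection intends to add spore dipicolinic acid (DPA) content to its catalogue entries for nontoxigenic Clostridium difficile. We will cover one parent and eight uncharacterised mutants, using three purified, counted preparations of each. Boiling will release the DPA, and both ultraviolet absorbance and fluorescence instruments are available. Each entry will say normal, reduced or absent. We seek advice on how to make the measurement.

Review: These labels will rest on an optical reading of unfractionated material from strains of unknown composition. An instrument sums all contributions in its band, and the less target there is, the more the remainder dominates. Voltage imaging of brain slices may suffer in this way: lamps excite the indicator Archon1 weakly, and its apparent fading possibly comes from the tissue's own fluorescence.

If you adopt the customary A270 against buffer, the remainder will be other ultraviolet-absorbing compounds in the supernatant. A strain that belongs under "absent" could be listed as "normal", misleading everyone who orders it.

DPA-less mutants of this species can give high A270 with no boiling at all, and the background changes from one preparation to another. Please specify an unboiled partner for each, held at 37°C during the hour's boil, and record both supernatant absorbances and their difference.

Assign the categories only after terbium confirmation. Combine 10 µl of each supernatant with 115 µl of Tris-buffered saline, with and without 800 µM terbium chloride. Measure emission at 545 nm after 15 minutes, exciting at 270 nm, alongside standards in the same buffer. Before listing any strain as "absent", show that neither supernatant has appreciable DPA and that a spike is recovered.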